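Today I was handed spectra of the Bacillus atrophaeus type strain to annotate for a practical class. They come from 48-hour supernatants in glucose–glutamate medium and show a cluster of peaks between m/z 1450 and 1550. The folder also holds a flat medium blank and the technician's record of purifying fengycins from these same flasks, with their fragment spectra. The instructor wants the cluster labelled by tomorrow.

The main step is to match this cluster against the fengycin masses in the technician's record, and I can start on that directly.

The words "type strain" did make me pause. Such strains sometimes hold a lipopeptide gene cluster without yielding detectable product, as happens with pumilacidin in B. pumilus. If I were working from the species name or genome alone, I would treat fengycin as a candidate and want a proven producer on the same target plate. Here, though, fengycins were isolated from the very flasks I am annotating, and their fragments were recorded. Production by this stock in this medium is settled. Supernatant is also a sensible place to see them, and the blank is clean.

So this is ordinary annotation. I will assign the protonated ions, mark their sodium and potassium partners 22 and 38 Da higher, and leave anything unmatched without a name. The caption will give the strain, medium, harvest time and fraction. I need no further cultures, and the instructor can have the figure today.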